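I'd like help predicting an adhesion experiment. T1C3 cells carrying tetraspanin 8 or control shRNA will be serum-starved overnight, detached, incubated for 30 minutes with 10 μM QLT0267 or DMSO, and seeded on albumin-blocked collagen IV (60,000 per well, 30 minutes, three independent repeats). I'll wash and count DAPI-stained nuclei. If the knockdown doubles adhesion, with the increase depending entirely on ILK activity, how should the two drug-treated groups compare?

Let's set control cells in DMSO at 1 and knockdown cells in DMSO at 2. If the extra unit depends entirely on ILK activity, effective inhibition removes it. Now we ask whether the assay can show that.

Wash-and-count assays grew up around adherent cultured cells such as fibroblasts and tumour lines. They rely on cells surviving detachment, retaining working integrins and attaching quickly, with one nucleus representing roughly one cell. T1C3 is an adherent melanoma line, and collagen IV is a suitable ligand for its β1 integrins. Any pigment matters little when we count nuclei, so the material fits the method.

Could the drug kill these starved cells and make death look like weak adhesion? To erase a twofold difference that way, it would have to disable about half of the otherwise adherent knockdown cells while sparing controls, within roughly an hour. Death from inhibiting this survival pathway generally takes many hours, so that is unlikely. Equal toxicity in both groups would lower both counts and preserve the ratio. A dye exclusion check on leftover suspension would cover acute damage.

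We should also ask whether the drug reaches the relevant activity. QLT0267 is a cell-permeable small molecule, and 10 μM for 30 minutes is a reasonable pretreatment, especially if it stays present during seeding. ILK's catalytic status is disputed and the compound can affect other kinases, so drug sensitivity alone wouldn't prove the mechanism. Here, though, we are assuming the dependence and predicting its consequence.

We therefore expect the two drug-treated groups to have about equal counts, with the knockdown-to-control ratio falling from about 2 to about 1. Both should sit near the DMSO control if baseline adhesion is independent of ILK, or together below it if baseline adhesion also needs ILK.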